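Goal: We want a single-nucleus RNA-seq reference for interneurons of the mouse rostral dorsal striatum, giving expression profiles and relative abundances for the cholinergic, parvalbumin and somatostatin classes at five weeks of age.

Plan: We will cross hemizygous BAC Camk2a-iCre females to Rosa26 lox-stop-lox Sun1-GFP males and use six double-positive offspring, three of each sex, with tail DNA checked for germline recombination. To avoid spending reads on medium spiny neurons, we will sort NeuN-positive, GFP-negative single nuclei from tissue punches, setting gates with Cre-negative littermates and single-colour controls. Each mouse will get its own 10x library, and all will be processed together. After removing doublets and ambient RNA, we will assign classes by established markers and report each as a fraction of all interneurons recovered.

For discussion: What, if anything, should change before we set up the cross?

Our sort assumes that interneurons stay GFP-negative because they express much less Camk2a than medium spiny neurons. The reporter does not preserve that difference. Once a cell has made enough Cre to remove the stop cassette, GFP comes from the reporter's own promoter, and further Cre adds nothing. Weak or brief activity at any time from the embryo to five weeks could make an interneuron as bright as a spiny neuron, and a BAC transgene need not follow the endogenous gene exactly.

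We do not know how often this happens in our three classes, but we have no reason to expect equal rates. If half the parvalbumin cells recombined and few cholinergic cells did, we would halve their apparent ratio, and the remaining parvalbumin profiles might represent an unusual subset. All six mice could agree closely while sharing that bias.

Our controls address other problems. Tail DNA should catch germline recombination, but cannot show recombination within the brain. Cre-negative littermates locate the GFP boundary without telling us which cells cross it. Separate libraries processed together handle animal and batch variation, and doublet and ambient RNA removal should limit false assignments, but none of this recovers nuclei we discarded.

We could validate the driver class by class, although that means breeding first and possibly abandoning the cross afterwards. The alternative is to pay for the spiny neurons. With interneurons at roughly five percent of striatal neurons, 10,000 neuronal nuclei per mouse should give about 3,000 interneurons overall, probably including several hundred of each main class. That should support class profiles and moderately precise proportions, though rare subtypes would be thinly sampled.

We should therefore skip the cross and sequence NeuN-positive nuclei from six wild-type mice, keeping the rest of the design. We cannot be sure that GFP exclusion would distort the result badly, but we are confident it is an unsafe assumption when abundance is one of our main outputs. Since NeuN brightness can also vary between classes, we should draw that gate generously enough to include dim nuclei.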